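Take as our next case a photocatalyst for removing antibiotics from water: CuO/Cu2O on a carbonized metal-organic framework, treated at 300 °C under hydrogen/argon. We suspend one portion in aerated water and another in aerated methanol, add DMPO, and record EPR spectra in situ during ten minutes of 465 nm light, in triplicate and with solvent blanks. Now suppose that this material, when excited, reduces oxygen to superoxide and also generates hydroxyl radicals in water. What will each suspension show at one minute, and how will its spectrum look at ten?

We expect the aqueous suspension to show, at one minute, a weak 1:2:2:1 quartet from DMPO–OH, with lines about 15 G apart. In methanol, which scavenges hydroxyl radicals and lets superoxide survive longer, we expect the broader DMPO–OOH pattern, with four main features of similar height, often resolved into six. By ten minutes, both should be stronger at the same field positions, although growth may level off as the adducts decay.

Could we get signals without light? DMPO can carry paramagnetic impurities, and copper can promote addition of water to the trap, giving the same quartet. An impurity, however, would appear in solvent blanks containing DMPO. Copper chemistry would start on mixing and be visible in the scan we take as the lamp comes on. To hide the light response, it would have to swamp radical production or consume most of the trap, which is unlikely in ten minutes with DMPO in its usual large excess.

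Our prediction therefore holds: the hydroxyl quartet in water and the superoxide adduct in methanol, both building under illumination.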